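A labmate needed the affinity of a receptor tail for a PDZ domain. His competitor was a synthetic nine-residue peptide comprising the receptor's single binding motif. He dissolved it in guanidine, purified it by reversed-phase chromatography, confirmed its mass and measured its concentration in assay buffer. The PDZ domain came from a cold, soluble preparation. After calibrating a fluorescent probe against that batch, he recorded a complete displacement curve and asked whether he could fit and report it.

He can go ahead. Exposure to denaturant is a concern when a longer fragment binds through two separated motifs and may rely on local structure to present them together. That arrangement can fail to recover, leaving a strong motif attached while a weaker one seldom occupies its pocket.

Here the whole competitor is one motif of nine residues. It has no second contact to position, and it takes up its bound shape as it enters the groove. Guanidine and chromatography solvents should leave no lasting conformational effect once removed. The folded component, the PDZ domain, never encountered them. Making the peptide by a native route would therefore add nothing useful.

He should fit the curve with the usual equilibrium competition model, supplying the measured probe affinity and the total concentrations of probe, domain and peptide. He should then report the fitted constant with its uncertainty from replicate titrations, along with the buffer and temperature. For this single-site interaction, that constant is the peptide's dissociation constant.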